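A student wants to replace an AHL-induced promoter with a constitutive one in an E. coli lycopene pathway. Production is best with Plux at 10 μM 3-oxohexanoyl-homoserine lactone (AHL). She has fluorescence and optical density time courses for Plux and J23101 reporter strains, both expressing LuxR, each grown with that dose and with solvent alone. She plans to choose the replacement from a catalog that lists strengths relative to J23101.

Divide the induced Plux activity by the activity of J23101 grown with solvent alone, and take that number to the catalog.

**1. How is the target strength calculated?**

Subtract background from fluorescence F and optical density OD, then average S = (dF/dt)/OD over exponential growth. The target is S(Plux with AHL)/S(J23101 with solvent).

**2. Why would the identically treated reference lead to the wrong replacement?**

LuxR and AHL together can repress J23101, even while growth looks normal. Losing a fraction r of the reference's activity inflates the ratio by 1/(1 − r). If the reference were halved, she would choose a promoter twice as strong as she needs.

**3. What is the AHL-treated reference good for?**

It serves as a diagnostic. Evidence for this repression is limited, so she should estimate her own r = 1 − S(J23101 with AHL)/S(J23101 with solvent). The drop is specific if it disappears without LuxR and if a PlacIQ reporter stays steady with both components present.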